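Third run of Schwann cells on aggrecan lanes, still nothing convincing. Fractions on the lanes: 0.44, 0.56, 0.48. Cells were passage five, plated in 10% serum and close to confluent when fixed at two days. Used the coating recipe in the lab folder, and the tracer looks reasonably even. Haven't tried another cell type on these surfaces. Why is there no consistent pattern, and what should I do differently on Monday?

Crowding is my best bet, since nearly confluent Schwann cells spill onto lanes they would otherwise avoid. If the lanes cover half the surface, your fractions are simply chance. Serum may also mask the aggrecan with adhesive proteins. Next I'd suspect too little aggrecan, as the tracer doesn't prove it bound.

On Monday, plate about 5,000 cells per cm², comparing 10% serum with defined medium or 1% serum. Try your usual aggrecan concentration and three times that, include tracer-only lanes, and image at 6 and 24 hours. Stain a spare with CS-56 to check the coating, and check S100 for fibroblast overgrowth.

If they still ignore it, plate DRG neurons, whose axons should avoid aggrecan. If those cross too, use fresh aggrecan and less laminin, if present. Otherwise, try earlier-passage Schwann cells.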